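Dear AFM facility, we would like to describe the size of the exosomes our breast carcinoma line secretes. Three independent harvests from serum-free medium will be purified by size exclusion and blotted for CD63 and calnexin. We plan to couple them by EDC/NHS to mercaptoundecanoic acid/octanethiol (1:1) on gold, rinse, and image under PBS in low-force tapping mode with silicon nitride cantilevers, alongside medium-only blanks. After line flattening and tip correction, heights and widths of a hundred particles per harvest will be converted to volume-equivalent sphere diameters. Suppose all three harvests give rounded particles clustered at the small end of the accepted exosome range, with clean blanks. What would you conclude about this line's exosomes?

Your measurement describes whatever remains on the gold after coupling and rinsing, so the conclusion depends on how faithfully that represents the vesicles in suspension.

Several familiar worries are reasonably covered. Imaging under PBS avoids drying collapse, low force limits indentation, and tip correction addresses broadening. Volume-equivalent diameters allow for simple flattening, provided the vesicle keeps its contents. Serum-free medium and clean blanks argue against particles from serum or reagents, while the blots support a vesicle preparation, although they do not identify the individual objects imaged.

The monolayer concerns me more. Octanethiol is meant as a spacer, but it also presents methyl groups, and at 1:1 a substantial part of the surface may be hydrophobic, possibly in patches. Such surfaces can draw lipids out of a bilayer and make vesicles spread or rupture. Covalent attachment at many points adds membrane tension. Vesicles could therefore lose water, or break and leave small resealed vesicles and lipid-protein remnants, which would look rounded under a tip. If larger vesicles rupture more readily, the survivors would also be biased small, and flat membrane patches could be overlooked or absorbed into the background during line flattening.

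Your controls would not reveal this. Medium-only blanks contain no vesicles to damage, the blots describe the material before attachment, and all three harvests meet the same surface. The volume calculation cannot restore lost contents. A tight cluster at the small end is therefore compatible both with small exosomes and with surface damage.

I would conclude only that the preparations yield small surface-bound particles, with a real risk that these understate the secreted size. Before assigning a size to the line, measure an uncoupled aliquot of the same preparations by cryo-electron microscopy, which shows both diameter and an intact bilayer. Agreement would support your reading. I am confident the AFM data alone cannot settle this, though only moderately sure that damage would occur.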